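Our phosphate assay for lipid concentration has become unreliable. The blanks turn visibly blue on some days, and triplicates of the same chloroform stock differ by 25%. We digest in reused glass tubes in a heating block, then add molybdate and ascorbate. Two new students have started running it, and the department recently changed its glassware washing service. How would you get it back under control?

Suspect the tubes first. Phosphate residue from the new washing service would explain both blue blanks and scattered triplicates.

1. Run five blanks each in service-washed and new borosilicate tubes, with the same reagents. If only the washed tubes turn blue, you have the cause. Switch to disposables, or keep a dedicated set soaked overnight in 1 M HCl and rinsed with ultrapure water.
2. If both sets are blue, remake the reagents with fresh water in clean containers. Prepare ascorbate daily and check the acid volume, because molybdate turns blue without phosphate when acidity is too low.
3. Have each student run triplicates of aqueous phosphate standard and lipid stock. Scatter only in the lipid points to chloroform pipetting or digestion. Use a glass syringe, keep the stock capped, and evaporate all solvent before adding acid.
4. Check that the block heats evenly at your protocol's temperature, usually about 180 °C for perchloric acid (in a suitable hood) or 200 to 215 °C for sulfuric acid with peroxide. Digests should end colourless, with any peroxide cooked off.

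Then take standards covering 0 to 100 nmol and a reference lipid through every digestion, and accept runs only with near-colourless blanks and triplicates within about 5%. Remeasure any stocks quantified since the washing changed.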